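**Lab handbook: assigning identity from negative staining**

"Too dense for antibodies to enter" is the quick explanation when a huntingtin protein aggregate stains only at its rim. Yet another antibody can label the same aggregate throughout. The first one's target is probably less exposed in the interior, though the molecular reason is unknown.

More generally, a protein may display a site in one location and conceal it in another.

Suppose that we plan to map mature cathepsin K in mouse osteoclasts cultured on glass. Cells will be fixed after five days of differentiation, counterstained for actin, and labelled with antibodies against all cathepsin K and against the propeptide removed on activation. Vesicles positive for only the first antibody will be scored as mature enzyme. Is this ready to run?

The scoring assumes that a site is equally visible in every compartment. Wherever folding or partners conceal it, intact molecules will look as though they have lost it. The vesicles could resemble the aggregate's core, with the propeptide antibody missing protein that the total antibody finds. We would then overestimate mature enzyme.

For another cleaved enzyme, tartrate-resistant acid phosphatase, vesicles lacking precursor staining occur in breast cancer cells with no detectable cleaved form, possibly through masking. For cathepsin K this remains a suspicion, which should be tested before scoring by subtraction:

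1. Find comparable cells with precursor but no detectable mature enzyme on a reducing blot. Do not assume that a protease inhibitor achieves this.
2. Stain and image them exactly like the osteoclasts, using at least three independent cultures.
3. If the mismatch accompanies cleavage only, confirm the assignment by blotting isolated vesicles.
4. If it persists, or no control exists, report "no accessible propeptide" and leave the form unassigned.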